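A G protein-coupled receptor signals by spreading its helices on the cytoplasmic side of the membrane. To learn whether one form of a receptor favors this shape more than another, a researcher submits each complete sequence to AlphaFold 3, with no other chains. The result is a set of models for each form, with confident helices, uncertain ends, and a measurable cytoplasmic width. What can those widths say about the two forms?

Each width comes from a prediction that positions all residues together. With no partner supplied, the effector cavity is vacant, so the disordered C-terminal tail can land there. The helices may then spread around it, however low its confidence. Width can therefore reflect tail placement, and erasing the tail afterward moves no helix back.

It follows that the input must change. End both sequences just after helix 8, predict about 100 models each, and compare widths again. Opening that vanishes implicates the tail. Remaining differences between forms are hypotheses to test experimentally.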